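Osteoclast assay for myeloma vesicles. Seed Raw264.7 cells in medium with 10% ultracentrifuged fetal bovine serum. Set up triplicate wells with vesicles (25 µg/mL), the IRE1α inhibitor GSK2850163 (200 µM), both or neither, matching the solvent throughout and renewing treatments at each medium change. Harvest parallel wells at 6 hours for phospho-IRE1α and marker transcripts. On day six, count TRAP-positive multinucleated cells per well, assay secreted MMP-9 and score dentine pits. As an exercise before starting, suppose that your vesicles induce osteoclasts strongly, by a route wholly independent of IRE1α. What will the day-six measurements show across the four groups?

A selective inhibitor would leave an IRE1α-independent response intact, but is 200 µM selective? GSK2850163 inhibits the purified enzyme at submicromolar concentrations, so this dose is roughly a thousandfold higher, and it is renewed for six days. Off-target effects, slowed growth and cell death are likely. Osteoclast formation requires dense, living precursors that can fuse, and all three endpoints fall when cells are lost. Matching the solvent does not control for this, and reduced phospho-IRE1α at 6 hours says nothing about later survival. Titrate to the lowest dose that blocks XBP1 splicing, measure viable cell numbers through day six, and confirm with IRE1α knockdown.

As written, expect few osteoclasts, little MMP-9 and few pits in untreated wells, and large increases in all three with vesicles alone. Inhibitor-only wells will be at or below baseline, where toxicity is easily missed. Vesicles plus inhibitor will probably also be much lower on all three measures, possibly at baseline, falsely suggesting that the vesicles act through IRE1α.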